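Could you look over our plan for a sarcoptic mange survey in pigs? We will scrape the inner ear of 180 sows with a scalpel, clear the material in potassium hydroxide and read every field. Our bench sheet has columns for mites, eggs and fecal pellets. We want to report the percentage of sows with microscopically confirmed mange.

Add two columns before you sample. Your scalpel will slice some mites, and hatched eggs leave broken shells. A technician looking for whole specimens can pass over both as ear debris.

1. Reserve "mite" for mouthparts with most of the body in one field, and "egg" for a complete shell.
2. Add "mite fragment" for pieces bearing mouthparts, body pieces lacking them, and lone legs. A few spines or one long bristle may be the only clue.
3. Add "eggshell fragment" for joined halves, single halves, slivers and scraps. Photograph the last two for a second opinion, because artefacts mimic them.
4. Accept pellets only in piles, with two experienced readers agreeing if nothing else is present.
5. Train everyone on reference images and read at 100×.

Report the percentage of sows positive in any column beside the percentage from your original three. In human scabies, ignoring fragments may cost up to a third of positives, but that evidence is thin and may not transfer to pigs. Your two percentages will show the local gap. A blank row still does not rule out mange.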